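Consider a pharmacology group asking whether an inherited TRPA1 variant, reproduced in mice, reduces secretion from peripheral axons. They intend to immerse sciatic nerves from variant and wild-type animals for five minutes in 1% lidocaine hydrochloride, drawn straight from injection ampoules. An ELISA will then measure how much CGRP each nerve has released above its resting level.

A 1% ampoule contains about 37 mM lidocaine, which is too concentrated for this question. Already at 30 mM, nerves release CGRP without TRPA1 or TRPV1, in part by mobilising intracellular calcium, and normal nerves yield less than they do at 10 mM. Together these changes erase the difference between genotypes. A harmful variant could be declared harmless.

The group should prepare 10 mM lidocaine, at which TRPA1 loss eliminates upwards of nine tenths of release. This requires 28.9 mg of the hydrochloride monohydrate in 10 mL of carbogen-gassed synthetic interstitial fluid containing 1.5 mM calcium, adjusted to pH 7.4. Following a 30-minute wash, each nerve spends successive five-minute periods in buffer, buffer, drug and buffer, all at 32°C. The increase from the second sample to the third is compared between genotypes by Mann–Whitney test.

This recommendation rests on brief exposures at just two concentrations. Spare nerves provide a useful check, since release that persists in calcium-free buffer points to a route other than calcium entry through the channels.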